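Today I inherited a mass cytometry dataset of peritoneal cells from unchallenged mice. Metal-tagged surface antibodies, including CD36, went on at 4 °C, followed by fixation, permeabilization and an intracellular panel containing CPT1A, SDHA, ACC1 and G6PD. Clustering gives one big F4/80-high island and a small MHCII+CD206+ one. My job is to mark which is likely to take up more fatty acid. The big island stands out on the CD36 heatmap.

I am tempted to follow the heatmap, but a metal-tagged antibody on chilled cells sees only the surface, just as a fluorescent one does. For these populations, that view gets uptake backwards. The small MHCII+CD206+ cells stain less and take up more BODIPY C16. MHCII-high cells also gain surface CD36 within 20 minutes at 37 °C, although release from an internal pool is only a proposed explanation.

I will base my provisional label on the enzymes, mouse by mouse. I expect more CPT1A and SDHA in the small island, and more ACC1 and G6PD in the big one. Higher Cd36 and Pparg transcripts would strengthen that call.

This instrument cannot read BODIPY, so confirmation needs fresh cells and a fluorescence cytometer. I will give them 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, including 5 nM TMRM to check potential. I will also calculate each subset's background-corrected ratio of warm to cold CD36, looking for values above one. Until then, my annotation will say "predicted."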